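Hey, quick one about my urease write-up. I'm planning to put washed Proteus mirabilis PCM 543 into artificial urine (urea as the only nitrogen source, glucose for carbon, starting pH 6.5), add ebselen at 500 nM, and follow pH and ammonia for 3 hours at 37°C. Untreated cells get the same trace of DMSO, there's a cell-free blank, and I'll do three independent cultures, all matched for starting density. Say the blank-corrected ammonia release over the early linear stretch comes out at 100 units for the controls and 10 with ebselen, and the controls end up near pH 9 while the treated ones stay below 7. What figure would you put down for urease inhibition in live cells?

The ratio gives 1 − 10/100, or 90%, provided the difference reflects urease activity. The first alternative is that ebselen kills the cells, since it reacts with protein thiols besides the one on urease's active-site flap. However, inhibiting the growth of enteric Gram-negative bacteria generally takes tens of micromolar or more, far above 500 nM. Killing would also have to stop ureolysis almost immediately, yet urease is already made and needs no ATP, so it can keep working in dead cells. Reduced growth cannot plausibly open a tenfold gap early in the assay between suspensions matched for density.

The other materials offer little competing explanation. Washing removes broth thiols that would consume ebselen, and any loss to plastic or cell surfaces would lower the effective dose without creating false inhibition. DMSO is matched, and the blank covers background ammonia and spontaneous urea breakdown. Ebselen at 500 nM is far too dilute to trap ammonia or exhaust a detection reagent at the millimolar levels needed to alkalinise this medium. Glucose supports some acid production and ammonia assimilation, but these should be small beside ureolysis vigorous enough to reach pH 9.

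That pH rise could itself distort the comparison, because alkaline controls lose ammonia gas, precipitate some ammonium as struvite if magnesium and phosphate are present, and change their enzyme rate. These effects matter mainly late in the incubation, and the early linear stretch largely avoids them. Even a 10% underestimate of the control would move the result only to about 91%.

The figure to report is about 90% inhibition of whole-cell urease activity at 500 nM ebselen, relative to the DMSO control and based on initial ammonia release, with the spread across the three cultures. The final pH values support that reading but should not enter the calculation.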